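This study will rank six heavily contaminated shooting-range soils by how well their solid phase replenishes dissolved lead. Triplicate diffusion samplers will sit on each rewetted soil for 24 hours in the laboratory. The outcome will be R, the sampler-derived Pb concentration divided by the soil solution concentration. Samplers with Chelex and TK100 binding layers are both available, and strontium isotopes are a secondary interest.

Chelex will provide the primary R estimate, as the best first choice rather than a proven true value. In such soils TK100 reads about three to ten times more Pb, probably through local acidification, although method or run offsets may contribute. Results will therefore be neither pooled nor converted by a fixed factor. Before attributing any gap to TK100, we will test both samplers in a stirred, pH-buffered Pb standard, correct calibration errors, and pair them in soil, measuring pH at each face. We will rank soils using Chelex and reserve TK100 for Sr and combined Sr and Pb isotopes.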